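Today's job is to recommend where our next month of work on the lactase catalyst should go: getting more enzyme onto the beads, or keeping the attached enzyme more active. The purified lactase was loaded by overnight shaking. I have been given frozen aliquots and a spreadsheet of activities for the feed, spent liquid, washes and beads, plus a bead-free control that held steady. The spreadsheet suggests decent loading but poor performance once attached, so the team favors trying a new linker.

That recommendation depends on how much really bound. Shaken beads can inactivate dissolved lactase even when the bead-free control is stable, making poor binding look like poor performance after attachment.

Before choosing, I will measure protein in the aliquots against buffer shaken with beads, and exclude precipitation. Bound mass is feed protein minus protein in the spent liquid and washes. Yield is bound mass over feed protein, and effectiveness is bead activity/(bound mass × feed U/mg). If yield proves low and effectiveness respectable, the month should go to improving binding.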